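Yeast exposed to mating pheromone can glow brighter even when their fluorescent reporter has a promoter that ignores pheromone. Reporter protein per cell rises generally, for unknown reasons, and the extra light looks like specific gene activation.

After spinal injury, mice lacking alpha-synuclein can walk worse than controls despite keeping more nerve fibres. Weak dopamine drive probably stops them from making full use of those fibres, so walking scores conceal the protection.

Each intervention changes something between the process of interest and its readout.

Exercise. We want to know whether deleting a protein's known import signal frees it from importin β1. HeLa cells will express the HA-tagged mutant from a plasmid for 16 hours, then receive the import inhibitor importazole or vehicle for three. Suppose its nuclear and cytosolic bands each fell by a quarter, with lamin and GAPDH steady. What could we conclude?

Solution. Location is being inferred from a product that the treated cells manufacture, so altered supply can imitate altered delivery. Band strength depends on expression much as brightness depends on reporter accumulation, or walking on dopamine. Reading the nuclear band alone, we might invent a second import signal.

Importazole can reduce a transiently expressed protein's overall abundance within three hours, unnoticed by long-lived loading markers. Equal losses suggest just that, and do not establish import dependence. Repeat with a non-nuclear HA protein driven by the same promoter, using its cytosolic loss to estimate the general decline. Require the mutant's nuclear loss to exceed both that decline and its own cytosolic loss across at least three experiments. Because some laboratories see no decline, and the control may behave differently from the mutant, compare drug and vehicle whole lysates for each.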